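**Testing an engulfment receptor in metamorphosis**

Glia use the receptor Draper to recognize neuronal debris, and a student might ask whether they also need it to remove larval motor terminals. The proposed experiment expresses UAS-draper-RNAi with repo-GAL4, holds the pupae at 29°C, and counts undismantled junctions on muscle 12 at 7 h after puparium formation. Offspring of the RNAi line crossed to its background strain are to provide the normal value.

A driver can have a phenotype of its own. At muscle 4, one copy of repo-GAL4 leaves half or more of junctions undismantled at this age and temperature, although controls with only UAS-shibire-ts are nearly normal. Whether muscle 12 behaves likewise has not been established. If it does, an ineffective RNAi would appear to block dismantling when compared with the proposed control.

Begin with three simultaneous crosses: driver × RNAi, driver × background, and RNAi × the same background. Give them identical temperature histories, time them from the white pupal stage, and score several coded animals from each.

Read the two controls first. If both show equally little arrest, the driver is suitable for this muscle. If both show a great deal, reexamine staging and scoring. If the driver-only value is clearly the higher, part of the apparent knockdown phenotype occurs without any knockdown. A high baseline also limits what can be measured, since arrest cannot exceed 100%.

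Present all three genotypes, and assign to the RNAi only the increase over the driver-only value.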